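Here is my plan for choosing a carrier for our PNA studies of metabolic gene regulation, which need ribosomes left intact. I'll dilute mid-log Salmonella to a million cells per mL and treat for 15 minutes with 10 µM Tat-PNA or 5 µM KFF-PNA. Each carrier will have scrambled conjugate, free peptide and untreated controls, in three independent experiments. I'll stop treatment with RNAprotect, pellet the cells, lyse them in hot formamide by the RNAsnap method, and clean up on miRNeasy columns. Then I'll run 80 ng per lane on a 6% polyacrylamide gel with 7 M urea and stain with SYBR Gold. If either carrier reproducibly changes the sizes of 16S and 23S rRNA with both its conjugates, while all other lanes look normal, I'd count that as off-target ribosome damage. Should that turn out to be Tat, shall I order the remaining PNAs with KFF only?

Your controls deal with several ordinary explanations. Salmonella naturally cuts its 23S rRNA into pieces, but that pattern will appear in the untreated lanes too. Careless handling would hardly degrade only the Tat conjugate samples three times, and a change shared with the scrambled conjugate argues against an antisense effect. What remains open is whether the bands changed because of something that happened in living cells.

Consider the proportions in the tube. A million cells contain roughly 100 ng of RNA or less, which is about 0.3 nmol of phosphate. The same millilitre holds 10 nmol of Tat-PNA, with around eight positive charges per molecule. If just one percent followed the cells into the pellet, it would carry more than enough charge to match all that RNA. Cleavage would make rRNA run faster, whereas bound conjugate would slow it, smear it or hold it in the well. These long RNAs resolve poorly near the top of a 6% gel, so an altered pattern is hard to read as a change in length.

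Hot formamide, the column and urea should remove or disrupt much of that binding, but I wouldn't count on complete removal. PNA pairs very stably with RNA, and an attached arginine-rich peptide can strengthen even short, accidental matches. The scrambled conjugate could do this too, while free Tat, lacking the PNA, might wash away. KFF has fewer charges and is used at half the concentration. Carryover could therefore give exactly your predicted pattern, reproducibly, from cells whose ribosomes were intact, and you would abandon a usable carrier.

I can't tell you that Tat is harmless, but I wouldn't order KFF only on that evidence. All your controls change what the cells receive, while none changes how the RNA is recovered. Three repeats would reproduce an interaction between Tat-PNA and the lysis method perfectly well. Extracting one treated culture in two ways addresses that directly, since the ribosomes in both halves have had an identical history.

Carryover remains my guess at a mechanism. What has been found experimentally with these conjugates is that RNAsnap can leave Tat-PNA samples with shifted 16S and 23S bands, scrambled sequence included, and that mild enzymatic lysis avoids it. That knowledge comes from a narrow range of conditions, so check it in your strain.

Split the stopped cultures for both Tat conjugates and the untreated control. Alongside RNAsnap, lyse one portion for five minutes at room temperature in TE, pH 8.0, containing 0.5 mg/mL lysozyme, followed by 3.5 volumes of RLT, ethanol to 60% and your usual miRNeasy cleanup. If treated and untreated bands now align, the shift came from the preparation, and you should choose between the carriers using lysozyme-extracted RNA.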